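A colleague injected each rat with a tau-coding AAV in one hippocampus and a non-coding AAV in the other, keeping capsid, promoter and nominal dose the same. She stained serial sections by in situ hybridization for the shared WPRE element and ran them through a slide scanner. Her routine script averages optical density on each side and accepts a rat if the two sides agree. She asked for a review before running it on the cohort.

Replace the density comparison with a comparison of how far the labeling extends. The null side should be expected to look paler and dotted after a perfectly good injection, while the tau transcript should fill cells. RNA with no open reading frame probably stays in the nucleus or decays sooner. The gap can survive both a larger null dose and neuron loss on the coding side, so this script could reject well-injected rats.

The revised analysis should run as follows.

1. Write down the expectation of weaker null signal now. Drop the agreement rule, apply no shared intensity cutoff for exclusion, and do not normalize outcomes to density.
2. Confirm both doses by droplet digital PCR, because qPCR titers can differ from it about twofold.
3. Set detection on pilot sections and uninjected tissue so that single puncta register above background.
4. Outline the territory containing labeled cells on every section in the series. Divide its summed area inside the hippocampus by the summed hippocampal area. Positive-pixel area will not do, since it rewards filled cells.
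5. Inspect both sides at high magnification with a nuclear counterstain and record the pattern. Compare density only among hemispheres given the same construct.
6. If equal delivery must be shown numerically, measure vector DNA in tissue collected before degeneration starts.

Faint dots across the hippocampus are consistent with successful null delivery, whereas missing or misplaced label points to the injection or the assay. A higher null dose should widen the territory, but raising it just to darken the stain risks gliosis.

The evidence for this expectation is narrow and gives no correction factor, and the threshold, coverage and DNA steps are reasoned precautions that have not been validated. She should confirm the pattern in her own pilot sections and should not assume it for a control that encodes a protein.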